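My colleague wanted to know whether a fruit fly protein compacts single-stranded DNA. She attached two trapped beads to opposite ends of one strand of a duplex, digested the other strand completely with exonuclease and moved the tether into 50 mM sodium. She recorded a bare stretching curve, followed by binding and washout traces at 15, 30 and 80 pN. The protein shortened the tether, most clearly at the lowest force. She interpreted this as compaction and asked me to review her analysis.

Her interpretation is sound. Shortening can mislead when the substrate is a force-melted duplex with a slack complement still attached. A protein can then couple the strands and divide the load, removing about 0.05 nm/nt at 80 pN without compacting anything. Her digestion removed the complement, so one strand carries the full force throughout. She needs no load-sharing correction or additional substrate, and can finish in the ordinary way.

1. She should fit the bare curve to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), with kT = 4.11 pN·nm. In her buffer, contour length L should be near 0.565 nm/nt, persistence length p near 0.72 nm and stretch modulus S near 800 pN.

2. At each force, she should subtract the bound plateau from the bare extension and express the difference per nucleotide.

3. She should fit washout for koff and binding at concentration c for kobs. These give kon = (kobs − koff)/c and an occupancy of c/(c + koff/kon), which tells her whether a small signal simply reflects little bound protein. If oligomerization makes binding irreversible, a mutant that cannot oligomerize would help.

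4. She should compare amplitudes across forces with those occupancies in mind. Tension opposes compaction, so a clearer signal at 15 pN is reasonable, and the 80 pN value alone would understate what the protein can do.

5. To distinguish a reduced contour length from a changed persistence length, she should equilibrate the complex at high force, release it rapidly and fit the resulting curve. Below about 10 pN, she must allow for secondary structure in the bare strand, since disrupting it lengthens the tether.

I recommend that she report the shortening as protein-induced compaction, giving the force and occupancy alongside each value.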